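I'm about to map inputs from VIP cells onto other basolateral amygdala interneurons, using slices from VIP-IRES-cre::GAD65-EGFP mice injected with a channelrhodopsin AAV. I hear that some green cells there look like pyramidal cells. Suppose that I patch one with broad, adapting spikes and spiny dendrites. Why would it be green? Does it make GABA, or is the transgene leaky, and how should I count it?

Count it as a principal neuron. Such cells are common in your preparation, at around a quarter of patched green cells, and CaMKII staining marks about a third of the green population. The reason they express EGFP is unresolved. Both GABA production and transgene leak are unproven, so neither belongs in your paper as the explanation. Firing and morphology identify these cells whatever the cause turns out to be.

For your map, the danger is scoring an input onto a principal neuron as a connection between interneurons. Gauge the problem in your animals by staining leftover sections from about three mice for CaMKII and GAD67. Examine about 100 green cells in each, and note how many have CaMKII alone.

Before flashing the light, run current steps and classify the target by its firing. Fill it with 0.2% biocytin and check its shape if you recover it. A large soma won't settle the matter, as CCK basket cells have one too. Give separate connection probabilities for interneurons and principal neurons, and keep unidentified targets out of both.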